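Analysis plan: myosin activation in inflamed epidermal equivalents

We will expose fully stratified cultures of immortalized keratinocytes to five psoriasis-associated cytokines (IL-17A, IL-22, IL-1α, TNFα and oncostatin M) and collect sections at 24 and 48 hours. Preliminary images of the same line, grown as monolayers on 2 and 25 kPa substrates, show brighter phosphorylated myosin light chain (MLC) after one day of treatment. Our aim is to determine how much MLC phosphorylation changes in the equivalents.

The conventional plan would test for an increase sized from the gel data, but matching stiffness does not make monolayers predict tissue. In stratified epidermis, this treatment can reduce phosphorylation, possibly by impairing the junctions and differentiation associated with the suprabasal signal.

We therefore predict a decrease at 24 hours. Because the supporting evidence is limited, tests will be two-sided, and independent pilot equivalents will determine sample size.

We will first map phospho-Ser19 and phospho-Thr18/Ser19 MLC in untreated sections. The primary outcome for each will be background-subtracted mean epidermal intensity, expressed as treated/control, with cultures as replicates. Layer-specific intensity and border continuity will be secondary outcomes.

E-cadherin, β-catenin and keratin 10 will be stained at both times, and the nuclear/cytoplasmic YAP ratio will be reported separately. Neither junction damage nor nuclear YAP will count as evidence of myosin activation, since both appear whichever way phosphorylation moves.

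CCL20 induction and increased phospho-MLC in concurrent monolayers will verify stimulation. Conclusions will concern phosphorylation, as force is not being measured.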